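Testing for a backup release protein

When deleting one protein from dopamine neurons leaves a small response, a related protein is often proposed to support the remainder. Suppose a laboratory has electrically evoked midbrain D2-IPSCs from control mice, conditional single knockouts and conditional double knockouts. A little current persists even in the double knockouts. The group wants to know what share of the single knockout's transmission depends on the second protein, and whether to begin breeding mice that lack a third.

Both decisions depend on how much of the remainder comes from dopamine neurons. Electrical stimuli also recruit norepinephrine axons, which activate D2 receptors and are untouched by these deletions. Their contribution is minor in controls but can be around half of a mutant response. Raw amplitudes therefore understate the second protein's role and create a floor that resembles a third mechanism.

In every genotype, average three baseline peaks, apply the α2 agonist UK14,304 at 1 µM for about eight minutes, and average three steady peaks to obtain U. Follow with 1 µM idazoxan for a similar period, since recovery distinguishes suppression from rundown. Absolute losses should be similar across genotypes. After averaging within mice, calculate:

Share dependent on the second protein = 1 − mean U(double) / mean U(single).

Obtain intervals by resampling mice. If U(double) is indistinguishable from noise, these recordings give no reason to breed a triple knockout. If it persists, first consider leftover protein and incomplete suppression. The calculated share concerns D2 transmission, which may not scale linearly with release.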